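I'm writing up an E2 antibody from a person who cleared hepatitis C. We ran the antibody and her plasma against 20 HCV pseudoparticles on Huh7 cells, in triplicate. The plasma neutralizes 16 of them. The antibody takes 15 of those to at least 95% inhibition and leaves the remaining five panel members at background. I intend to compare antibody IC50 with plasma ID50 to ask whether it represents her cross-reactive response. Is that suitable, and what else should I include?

Yes, that comparison suits your data. IC50 understates coverage when curves flatten near or below half inhibition, because partly neutralized viruses get counted as resistant. A control-validated IC20 is useful in that case. All your responding curves reach at least 95%, so IC50 captures the activity, and lowering the threshold would only bring it closer to noise.

Fit each responding curve with a logistic model and read off the concentration giving 50% inhibition. List the five nonresponders as above the highest dose. Tabulate antibody calls against plasma calls, keeping your preset plasma cutoff. The antibody covers 15 of the 16 plasma-sensitive strains.

Next, calculate Spearman's correlation between IC50 and ID50 across all 20 strains, giving resistant ones a shared least potent rank. A strongly negative value, together with that overlap, supports a common specificity. For independent confirmation, check whether existing E2 mutant pseudoparticles that resist the antibody are also less sensitive to her plasma.

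Include maximum inhibition and IC50 and IC80 breadth in the paper, and mention that the plasma-only strain may reflect other antibodies.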